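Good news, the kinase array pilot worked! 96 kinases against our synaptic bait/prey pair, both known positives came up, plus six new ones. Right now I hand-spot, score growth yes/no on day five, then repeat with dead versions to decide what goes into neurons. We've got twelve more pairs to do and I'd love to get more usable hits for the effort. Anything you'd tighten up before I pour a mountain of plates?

The biggest gain will come from replacing the day-five yes/no with a graded score. Recovering both positives says the assay works, but a single late reading misses modest enhancers and kinases that weaken binding. Photograph the plates daily from day two to day six under fixed lighting, and measure the spots in ImageJ or gitter. Normalise each to the same strain on medium selecting only for the plasmids, with the kinase expressed, because some kinases slow yeast enough to hide a hit.

Before the big pour, titrate each pair without kinase. Assuming a HIS3 reporter, try 0, 1, 2.5, 5, 10 and 25 mM 3-AT, then screen at the lowest level that suppresses background and one step higher. If a pair already interacts, include a level where it grows moderately, so you can see losses too. Check each bait against empty prey at the same time.

Borrow a 96-pin replicator and pin from cultures at similar density, with two independent replicates. A multichannel with 3 to 5 µl spots also works. If your strains allow it, mate one kinase array to each pair to save repeated transformations. Scatter several empty-kinase controls across each plate and include your pilot positive, even if that means splitting the array. Change the layout between replicates, since edge spots grow larger, and pour level plates of equal volume, dried until spots soak in promptly.

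Keep the dead versions for the retest, where they cost least. Use fresh transformants in serial dilution, and add active kinase with bait alone and with prey alone. A kinase that switches on the reporter by itself can also pass the dead-kinase test, so do this for your current six as well. Blot to confirm that the dead versions are expressed.

If an enhancer's dead version still gives growth, keep it as undetermined. A kinase may both bridge the pair and phosphorylate the bait, and bridging alone can drive the reporter. This matters most if your prey binds many kinases. Before neurons, compare active kinase, dead kinase and empty vector in 293 cells for all confirmed enhancers. Advance those whose active form raises both bait phosphorylation and prey binding above both controls, starting with those that also needed activity in yeast.

I'd run two pairs this way before committing to the other ten. Be wary of kinases that score with nearly everything, and prioritise reproducible, pair-specific hits that are expressed in your neurons.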